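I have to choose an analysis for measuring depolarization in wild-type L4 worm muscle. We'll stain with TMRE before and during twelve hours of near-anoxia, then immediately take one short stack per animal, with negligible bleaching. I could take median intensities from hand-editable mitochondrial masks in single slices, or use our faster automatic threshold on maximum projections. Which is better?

Bleaching would normally head my list, but it's negligible in these short stacks.

What separates the options is how much weight they give the brightest pixels. If a treatment introduces small, intensely labelled bodies, a method that seeks out brightness will report on them and overlook the fading structure around them.

Here those bodies would be mitochondrial protein aggregates, which TMRE stains after hypoxia even in wild types, though how is unknown. Thresholded projections would favour these puncta and drop dim mitochondria, so I'd probably underestimate depolarization or miss it.

I'll take the single slices, and explicitly exclude puncta. After background subtraction, I'll keep the masks generous, tune spot detection against blinded annotations, and freeze it for both groups. Each spot comes out with a rim one resolution width wide. The median of the rest should tolerate a few missed spots, and I'll normalize it to same-day normoxic worms, whose overlays should show little exclusion. Puncta per field and excluded area get their own columns.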